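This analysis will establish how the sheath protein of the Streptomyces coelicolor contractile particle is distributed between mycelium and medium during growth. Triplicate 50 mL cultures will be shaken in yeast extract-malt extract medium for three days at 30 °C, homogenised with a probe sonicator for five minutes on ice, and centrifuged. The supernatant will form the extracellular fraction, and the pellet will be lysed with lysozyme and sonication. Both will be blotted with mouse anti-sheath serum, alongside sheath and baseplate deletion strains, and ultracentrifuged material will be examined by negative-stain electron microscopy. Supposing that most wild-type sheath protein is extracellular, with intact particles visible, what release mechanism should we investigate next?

Before choosing a mechanism, consider what your supernatant contains. The whole culture is sonicated before the cells are separated from the medium, and five minutes with a probe is a standard way to break Streptomyces hyphae. Cytoplasmic particles will spill into the medium and stay there during an ordinary clearing spin. For this to be harmless, only a small share of hyphae could break, whereas I would expect extensive breakage. These sturdy assemblies can survive sonication, so seeing them intact says nothing about how they got out.

The deletion strains don't cancel this error. The sheath mutant establishes antibody specificity, while the baseplate mutant may differ in sheath assembly, stability or sedimentation. Neither shows where wild-type protein was before homogenisation.

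I wouldn't pursue a release mechanism yet, because the likeliest cause is the sonicator, and entirely intracellular particles could give this result. Gently centrifuge untreated cultures first, filter and concentrate the medium, and lyse only the washed mycelium. Blot equal culture equivalents for sheath and a cytoplasmic marker such as RNA polymerase, including earlier time points. If sheath appears in the medium in step with the marker, investigate natural hyphal lysis. Only a clear excess over the marker, not explained by greater stability, would suggest selective release.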